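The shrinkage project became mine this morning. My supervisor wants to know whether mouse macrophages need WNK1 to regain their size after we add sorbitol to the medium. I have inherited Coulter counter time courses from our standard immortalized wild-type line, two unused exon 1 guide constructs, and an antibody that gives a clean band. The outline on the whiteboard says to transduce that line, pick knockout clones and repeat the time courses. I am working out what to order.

Before ordering, I should consider whether a null can last long enough to become a colony. WNK1 detects low chloride and switches on cotransporters that recover chloride and potassium. In a macrophage, losing those ions encourages NLRP3 activation and then pyroptosis. Following the whiteboard could cost me two months and leave only cells with a good allele. Nursing slow growers would not remove the cause, and I cannot settle for heterozygotes, since one copy still restrains NLRP3.

Does sizing cells require an inflammasome? I see no reason that it should. My main order is therefore an immortalized ASC-deficient line, although NLRP3 or caspase-1 deficiency would also do. If nobody can supply one, I will make it and confirm that LPS with nigericin fails to release IL-1β.

Next I will deliver the guides with lentiviral Cas9-GFP, sort for fluorescence and seed one cell per well. Assuming roughly one null in five, 35 clones should provide about seven. The chance of at least one is 1 − (1 − p)^n, which for n = 35 is about 97% even if p is only 0.1. I will adjust p as genotypes come in.

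Each candidate gets sequenced and blotted. Such a big protein needs a gradient gel and a night transferring in the cold room. I also need fresh baseline curves from control clones of the new parent, with LDH samples so that I do not mistake dying cells for a volume phenotype.

Should we later want inflammasome readouts, I will expand immortalized floxed Wnk1 CreERT2 macrophages, apply a blot-titrated dose of 4-hydroxytamoxifen for 48 hours, and assay straight away with treated controls.

The pyroptosis explanation is unproven, and this approach has not been validated for hypertonic recovery. I will check that the new parent recovers from sorbitol before editing it.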